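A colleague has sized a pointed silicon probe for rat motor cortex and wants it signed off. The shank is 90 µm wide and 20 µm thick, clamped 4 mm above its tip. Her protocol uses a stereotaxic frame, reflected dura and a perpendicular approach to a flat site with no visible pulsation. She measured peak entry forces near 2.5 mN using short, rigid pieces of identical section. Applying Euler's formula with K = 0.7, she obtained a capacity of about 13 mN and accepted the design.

The deciding detail is that the probe meets flat, stable cortex at a right angle. A pinned tip becomes a poor assumption on ganglia and nerves, whose tough, curved sheaths let the point slide and whose bodies can roll away. Those targets call for K = 2. Her site offers neither a slope to slide down nor a loose body to roll, so K = 0.7 is appropriate and the review can follow the normal course.

First, check the force. She used pieces too stiff to buckle, which avoids counting only the easy penetrations. They also match the final cross-section, so F = 2.5 mN needs no adjustment for thickness.

Second, check the bending axis. The shank bends most readily through its thickness t, so with width w the relevant second moment of area is I = wt³/12 = 6.0 × 10⁻²⁰ m⁴.

Third, repeat the load calculation. With Young's modulus E = 169 GPa and effective length KL = 2.8 mm, π²EI/(KL)² comes to 12.8 mN, in agreement with her figure.

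Fourth, examine the margin. The minimum thickness, [12F(KL)²/(π²Ew)]^(1/3), is about 12 µm. Her 20 µm section carries about five times the entry force. Even if fabrication left it 2 µm too thin, it would carry about 9 mN, leaving room for a harder than average entry.

Finally, commission it as you would any new probe, by logging force alongside video for repeated insertions into fresh tissue at the working angle. She should look for the sharp fall in force that signals puncture. If a shank instead bows with no such fall, comparing its load with the predictions for K = 0.7, 1 and 2 will indicate how well the tip was held.

Her calculation is sound, and the design can go ahead unchanged.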